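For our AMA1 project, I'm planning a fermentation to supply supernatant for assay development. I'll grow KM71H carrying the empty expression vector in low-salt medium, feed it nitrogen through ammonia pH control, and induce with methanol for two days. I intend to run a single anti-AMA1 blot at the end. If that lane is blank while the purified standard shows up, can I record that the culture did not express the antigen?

An empty final lane can mislead when KM71H is secreting AMA1 with only ammonia for nitrogen, since the antigen can be made and then rapidly destroyed. With a producing strain, I would want samples every few hours before blaming expression. This strain carries only the vector, however, so it has no AMA1 gene and no antigen to lose. Neither earlier samples nor added ammonium chloride could change that answer. I'll run the one blot and record a blank lane as the expected negative.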